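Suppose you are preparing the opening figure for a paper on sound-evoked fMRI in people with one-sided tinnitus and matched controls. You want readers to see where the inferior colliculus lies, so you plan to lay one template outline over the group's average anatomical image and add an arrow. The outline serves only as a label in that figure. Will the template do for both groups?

Ask first whether any number comes out of that outline. When you extract sound responses, a patient excess found with hand-drawn outlines and voxels picked per condition can lose significance with a template and fixed voxels. For that job, you would change the outline and the voxel rule separately before claiming a difference.

Our outline, though, just shows the reader where to look. We calculate nothing from it, so there is no estimate for it to shift. Check that it sits on the colliculus, add your arrow, and use the template.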